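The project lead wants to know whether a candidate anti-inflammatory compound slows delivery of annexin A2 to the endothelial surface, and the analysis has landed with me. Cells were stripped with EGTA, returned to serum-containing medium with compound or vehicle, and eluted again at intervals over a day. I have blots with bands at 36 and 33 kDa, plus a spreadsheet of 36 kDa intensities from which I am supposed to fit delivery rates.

I cannot get delivery from that spreadsheet, because the upper band counts only protein that arrived and escaped clipping. Faster cleavage would masquerade as slower export. Adding a plasmin blocker would not settle it either. A chymotrypsin-like activity, likely from serum, makes a fragment almost identical in size, and each enzyme carries on when the other is inhibited.

I will request a repeat in which both arms receive 30 µM freshly added chymostatin and 0.66 µM α2-antiplasmin as soon as stripping ends. Wells with neither inhibitor and with each alone will check the explanation, which so far has only qualitative support from a single line. I will fit rates only once a C-terminal antibody shows negligible signal beneath 36 kDa, with stripped-cell lysate as the size reference.

Protection can itself increase shedding of membrane-bound annexin A2. I therefore also need each medium sample cleared at 2,000×g for 5 minutes, pelleted at 17,000×g for 30 minutes and blotted. Otherwise I might call the compound an export blocker when it actually promotes release.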